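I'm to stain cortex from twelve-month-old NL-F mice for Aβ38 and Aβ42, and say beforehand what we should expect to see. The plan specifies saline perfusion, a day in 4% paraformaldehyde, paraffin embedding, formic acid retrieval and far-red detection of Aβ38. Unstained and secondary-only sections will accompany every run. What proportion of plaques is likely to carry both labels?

Autofluorescence in older brain is the familiar nuisance, but the control sections will let me recognise it. I'm more struck by the order of operations, in which a fairly gentle stabilising step precedes a very harsh one. If the first doesn't secure every component, the second may strip some and leave others, so that a mixed deposit looks pure.

Here the vulnerable component is Aβ38. In NL-F mice it can be undetectable with this preparation, while Aβ42 stains much as usual. Weak fixation of rapidly formed plaques is the suggested explanation, though it isn't established. I should therefore expect convincing Aβ42 plaques with possibly little or no Aβ38. I can't put a number on it, and a low proportion could fool us into saying these plaques exclude the shorter peptide.

Paraformaldehyde alone can't answer the question, because Bouin's fixation can reveal Aβ38 that it misses in the same animal. I'll ask for the brains to go into Bouin's for one day, straight after perfusion, with one hemisphere from a few mice kept in paraformaldehyde. Both sets will get four minutes in 98% formic acid and the same exposure settings. I'll count double-labelled plaques in the Bouin's sections, and use the pairs to see how much depends on fixative.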